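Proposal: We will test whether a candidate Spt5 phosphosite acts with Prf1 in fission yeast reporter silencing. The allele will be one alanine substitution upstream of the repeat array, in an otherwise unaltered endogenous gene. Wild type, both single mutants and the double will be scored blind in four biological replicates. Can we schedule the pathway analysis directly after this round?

Review: Double mutants involving Spt5 phosphosites call for a look at how the allele is built, because an incidental change can be silent alone yet potent in combination. Alleles that alter every repeat are often made on shortened arrays. That shortening is a third mutation, and it can turn epistasis with Prf1 into strong synergy despite normal-looking controls, so such pathway assignments need native repeat number.

This hazard requires missing repeats, however, and your single substitution leaves all eighteen in place. The double mutant will carry just the two changes you intend.

Keep the four genotypes and the schedule. With negligible background and single-mutant frequencies a and b, compare the double with a + b − ab for independence and max(a, b) for epistasis, reporting uncertainty across replicates.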